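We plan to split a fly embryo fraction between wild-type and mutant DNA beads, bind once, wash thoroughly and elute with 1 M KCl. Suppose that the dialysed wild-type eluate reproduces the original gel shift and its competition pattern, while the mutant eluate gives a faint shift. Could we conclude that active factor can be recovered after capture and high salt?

**Best answer:** You are collecting a rare protein on a large surface, and surfaces pick up plenty through weak, unselective contacts. That matters when you must pick a factor's name from a mass spectrometry list. Passengers crowd the list, and factor on the control beads can get the right name struck off. People cross the supernatants onto fresh, opposite beads for that reason.

Your question, though, is only whether activity comes back. Passengers will probably be present, but you are recognising the factor by its mobility and sequence preference. A trace in the mutant eluate takes nothing away from that recovery.

So yes, that result would show that some factor survives. Run the single pass as planned.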